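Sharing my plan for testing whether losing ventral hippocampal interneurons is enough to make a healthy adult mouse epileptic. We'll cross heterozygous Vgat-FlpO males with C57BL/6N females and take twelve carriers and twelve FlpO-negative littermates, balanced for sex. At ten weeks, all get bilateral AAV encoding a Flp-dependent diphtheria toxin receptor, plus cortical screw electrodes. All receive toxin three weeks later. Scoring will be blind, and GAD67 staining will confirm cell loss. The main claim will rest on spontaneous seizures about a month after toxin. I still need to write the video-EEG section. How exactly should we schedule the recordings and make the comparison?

Every mouse gets virus, screws and toxin, so surgical injury and nonspecific toxicity are shared. Leaky receptor expression could kill some cells in controls, but staining both groups should expose substantial loss.

What the groups do not share is the driver allele, which carriers have had in inhibitory neurons throughout the brain since development. Assuming yours is the usual knock-in, it modifies the gene that loads GABA into vesicles. If that reduces transporter function, carriers could be seizure prone, or already seizing, without ablation. Heterozygosity lessens this risk without removing it. Negative littermates would stay quiet, GAD67 would confirm cell loss, and recording only at one month would credit the lesion with everything. I cannot say your line does this, but your claim depends on the mice starting healthy.

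Timing can mislead too. Acute disinhibition may provoke seizures that later subside, while clustered seizures can fall between short sessions. Both argue for continuous recording.

I would therefore allow a week of surgical recovery, record all mice around the clock for the two weeks before toxin, and continue through week six afterward. Report the first two weeks after toxin separately, and prespecify days 28 to 42 as the endpoint. Define seizures as evolving discharges lasting at least ten seconds, checked against video, and epilepsy as at least two in that window, over 24 hours apart. Report any mice with baseline seizures, but do not count them as new cases.

Because a quiet baseline cannot exclude seizures emerging with age, also add a concurrent group of carriers given a control AAV plus toxin. Make ablated versus unablated carriers the main comparison, using Fisher's exact test for the proportion newly epileptic, with each mouse's change in seizure rate as support. Claim sufficiency only if previously quiet carriers develop persistent seizures in excess of those carrier controls.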